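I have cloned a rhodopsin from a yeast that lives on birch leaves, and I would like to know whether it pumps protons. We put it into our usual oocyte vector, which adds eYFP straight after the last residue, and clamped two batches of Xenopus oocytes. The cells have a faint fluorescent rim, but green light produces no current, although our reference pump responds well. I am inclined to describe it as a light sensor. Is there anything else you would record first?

Remove the eYFP, and test that untagged protein alongside a redesigned fusion before you call it a sensor. A tag attached directly to the C terminus can silence a working pump, even when the cell surface fluoresces. A small epitope can do the same. You need both new constructs because untagged protein may reach the surface too poorly to give a current.

1. Make the untagged version with its native C terminus.
2. Build the new fusion in this order: residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, your protein minus any predicted N-terminal targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP, and the Kir2.1 endoplasmic reticulum export signal. The leader aids delivery, and the trafficking signal belongs between rhodopsin and tag.
3. Inject about 30 ng of cRNA per oocyte, comparing these two, your original fusion and the reference pump within each batch. Incubate for two to three days at 16°C with 1 µM all-trans-retinal.
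4. Record light responses from −120 to +30 mV. Current restored by tag removal alone implicates the tag. If the leader raises both surface fluorescence and current, delivery was probably limiting.
5. For any active construct, replace sodium with N-methyl-D-glucamine and chloride with aspartate, then vary external pH from about 5.6 to 8.8. An outward proton pump keeps working after the replacements, and its current stays outward while weakening at negative voltages and acidic pH. If it reverses, resequence the clone, since one substitution at the conserved helix III arginine can create a proton channel.

For now, record the function as undetermined. If everything stays silent, move to an independent assay with untagged protein. This design rests on essentially one algal pump, and many rhodopsins tolerate direct tags, so let your own comparison show whether it helps the yeast protein.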